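Counting cells with two identity markers is supposed to tell you whether a stem cell culture is ready to become insulin-producing tissue. But cultures with equally good counts can yield plenty of those cells or almost none, possibly because some have drifted towards an intestinal identity.

Or take ageing flies that fly badly. Stain their nerve membranes, and the branches on the flight muscles may look longer than ever, although the synapses are losing their proteins. In both examples, the label outlasts the ability we hoped it would report.

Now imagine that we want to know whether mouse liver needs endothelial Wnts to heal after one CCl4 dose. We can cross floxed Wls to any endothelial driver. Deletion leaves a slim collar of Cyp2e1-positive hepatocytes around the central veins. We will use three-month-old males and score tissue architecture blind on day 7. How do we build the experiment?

That collar is our label, like the identity markers or the membrane stain. The ability we are assuming is an odd one: activating enough CCl4 to die. Delete Wls beforehand, and these mice can show no detectable injury. Weak activation may explain it, but that is untested. On day 7 you would admire the architecture and wrongly announce that healing needs no endothelial Wnts.

Could you predict protection from the slim collar instead? No, because other zonation mutants sustain reduced or even full injury. You have to measure it in each.

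So choose Cdh5-CreERT2, and give CCl4 while the liver is still normally zoned. Follow with three consecutive days of tamoxifen. Do the same to Cre-only controls, and run both genotypes without CCl4. Then check for similar ALT/AST rises on day 2, supported by histology on days 3–5, before you call anything on day 7 repair.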